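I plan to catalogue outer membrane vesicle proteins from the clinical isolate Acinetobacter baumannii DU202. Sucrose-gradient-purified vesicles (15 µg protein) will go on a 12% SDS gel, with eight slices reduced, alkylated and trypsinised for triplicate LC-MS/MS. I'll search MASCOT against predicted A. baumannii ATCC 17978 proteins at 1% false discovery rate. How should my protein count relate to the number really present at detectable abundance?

You're sampling DU202 but searching ATCC 17978, and MASCOT can only match sequences you give it. For shared proteins that costs little. Most differ by no more than a few percent, so plenty of tryptic peptides will be identical.

The accessory genome is the real loss. As a rough estimate, 10–25% of a clinical isolate's genes may have no close counterpart in that reference. Could their products be in vesicles? Very plausibly, since they include acquired beta-lactamases, prophage proteins and variable surface proteins. Even abundant ones would give spectra that go unassigned or get credited to a homologue. Triplicates will repeat the omission, and the 1% false discovery rate limits wrong matches without telling you what you missed.

So your count will be too low, and selectively missing what makes DU202 distinctive, although the shortfall needn't match the gene percentage. Search against DU202's own predicted proteins, including any plasmids, sequencing it if necessary. A broad A. baumannii database is a reasonable interim choice, and you can reuse the same spectra.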